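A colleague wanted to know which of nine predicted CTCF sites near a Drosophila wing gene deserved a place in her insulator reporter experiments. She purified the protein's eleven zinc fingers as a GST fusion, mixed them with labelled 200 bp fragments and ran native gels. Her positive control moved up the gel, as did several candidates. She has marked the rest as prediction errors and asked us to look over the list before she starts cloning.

The isolated fingers of fly CTCF can leave a site unshifted even though the whole protein binds it. Her blank lanes are therefore inconclusive. The positive control shows only that the fragment recognises that particular site. Other sites may need residues outside the fingers, or the fragment may fold less well.

She can keep her positives, but should retest the rest with full-length GST-CTCF. E. coli makes enough active protein for this purpose. She should check that the purified fusion is intact, with a calculated mass near 120 kDa, and try cooler induction if it degrades.

Starting at 0.2 µg per reaction, she should titrate it against each candidate alongside GST alone, a known site and an unrelated probe. If the controls are clean, a candidate that now shifts counts as bound. She should strike a site off only if it stays unshifted throughout a titration that shifts the known site. Whether CTCF occupies the surviving sites in wing tissue is a separate question for chromatin immunoprecipitation.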